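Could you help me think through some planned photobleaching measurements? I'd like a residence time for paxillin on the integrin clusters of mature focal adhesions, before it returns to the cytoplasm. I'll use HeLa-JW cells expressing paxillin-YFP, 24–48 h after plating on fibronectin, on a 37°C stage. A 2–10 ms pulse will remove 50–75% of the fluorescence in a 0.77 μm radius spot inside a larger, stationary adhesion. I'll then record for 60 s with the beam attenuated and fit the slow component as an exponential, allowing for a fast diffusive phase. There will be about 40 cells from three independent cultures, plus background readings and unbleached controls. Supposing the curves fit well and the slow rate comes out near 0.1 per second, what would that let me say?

The slow rate is a dissociation rate only if release from binding sites is what limits recovery, so I'd weigh two alternatives.

Because you bleach only part of an adhesion, bound paxillin could move in sideways from the rest. To refill a 0.77 μm spot in 10 s, it would need a diffusion coefficient of about w²/4τ, or 0.015 μm²/s, while remaining attached. That is a lot for a protein held in a mature plaque, whose engaged integrins are anchored to fibronectin and largely immobile on this timescale. Directed sliding would need several micrometres per minute, well beyond what you'd expect in a stationary adhesion. Neither is likely to contribute much.

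The other possibility is that released paxillin repeatedly rebinds before escaping, making recovery slower than true release. With a rough cytoplasmic diffusion coefficient of a few μm²/s, free molecules cross the spot in about 50 ms. Stretching that to 10 s would take a bound-to-free ratio of around 200, whereas adhesion enrichment is more plausibly of order ten. Rebinding may lengthen the time modestly, but your fast and slow phases should remain well separated. If you wanted direct confirmation, a second spot size should leave the slow rate unchanged.

You could therefore say that the exchanging pool of paxillin-YFP leaves mature adhesions with an apparent off-rate of about 0.1 per second, giving a mean residence time of about 10 s and a half-time of about 7 s. Your 60 s record covers six time constants, enough to define the plateau. Report the fast, slow and unrecovered fractions alongside it, since any unrecovered pool stays longer than you have measured. The time describes residence in the integrin-based adhesion complex, where paxillin has several partners, rather than the lifetime of one particular bond.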